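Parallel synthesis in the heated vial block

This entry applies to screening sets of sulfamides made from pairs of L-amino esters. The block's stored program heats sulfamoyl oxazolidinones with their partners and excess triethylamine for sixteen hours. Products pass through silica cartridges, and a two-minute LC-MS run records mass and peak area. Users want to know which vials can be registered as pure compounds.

Replace the stored program with a brief, cold sulfamoyl chloride coupling. Hot base can leave up to about half of a product as its diastereomer, which fast LC-MS may pass as pure.

1. Heat the first hydrochloride (2 M, acetonitrile) with 3.3 equivalents of sulfuryl chloride for 24 hours at 60 °C to reflux, in a flask vented to a trap. Omit base, the suspected cause. Trial electron-rich aromatic or sulfur-containing residues on a small scale, since they may be attacked.
2. Evaporate, stir with ether for an hour, filter off solids and concentrate.
3. Dispense at 0.14 M in dichloromethane with 1.1 equivalents of each partner hydrochloride. Ice the vials before adding 1.3 equivalents of triethylamine. Top up stalled vials cold, because neutralization takes 2.1.
4. Limit base exposure to 30 minutes at room temperature, wash with 1 M HCl and brine, and chromatograph.
5. Before registration, check crude and final samples for doubled NMR signals, and measure ratios by HPLC validated with an L,D spike. Evidence is sparse, so neither route is exempt.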